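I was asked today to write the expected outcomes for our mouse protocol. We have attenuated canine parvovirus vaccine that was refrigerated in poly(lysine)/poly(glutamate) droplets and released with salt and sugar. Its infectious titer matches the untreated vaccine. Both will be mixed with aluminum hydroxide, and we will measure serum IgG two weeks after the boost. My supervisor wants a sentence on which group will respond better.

My first impulse is to predict a tie, or even an advantage from poly(lysine), since polycations can be adjuvants. But the titration only tells me that the virus can infect cells. Both polymers are still in the tube, and I should regard them as a probable hindrance. They might hide the dominant epitopes while leaving receptor binding intact, or take up alum surface that the antigen needs. The release solution might also disturb the alum.

So I will write: "We expect lower IgG from the recovered vaccine, although it was never heated and remains fully infectious."

I won't attach a fold change, because the evidence is slim and none of those mechanisms is established. To get our own estimate, I will match capsid and alum doses and add two groups, free virus in release solution with and without the polymers, plus a polymer-only control. I will report the ratio of geometric mean titers, recovered over untreated, with its confidence interval. If it is low, stripping out the polymers before adding alum is worth testing.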